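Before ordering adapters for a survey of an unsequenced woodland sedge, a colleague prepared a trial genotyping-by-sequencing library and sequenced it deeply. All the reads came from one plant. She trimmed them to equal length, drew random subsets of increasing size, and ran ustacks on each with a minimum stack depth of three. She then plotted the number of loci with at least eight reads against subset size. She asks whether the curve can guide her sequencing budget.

Her analysis suits the question. Deep libraries without a genome do deserve attention when loci from different samples are combined, because cstacks can lose shared tags unannounced. That is when reclustering pooled, sample-labelled consensuses with `ustacks -m 1` becomes worthwhile.

Here, however, there is one plant, and every count comes directly from its own ustacks run. No catalog was built, so nothing could have been lost in merging. A second clustering round would have no shared tags to rescue. Her minimum depth of three should also stay, because her inputs are actual reads, and lowering it to one would let isolated sequencing errors form stacks.

She should go ahead and find where the curve begins to flatten, take that read count as a provisional target per plant, and add a margin for uneven pooling and discarded reads. Dividing the expected run yield by that figure gives the number of plants per run. The estimate applies as long as she keeps the same enzymes and size selection.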